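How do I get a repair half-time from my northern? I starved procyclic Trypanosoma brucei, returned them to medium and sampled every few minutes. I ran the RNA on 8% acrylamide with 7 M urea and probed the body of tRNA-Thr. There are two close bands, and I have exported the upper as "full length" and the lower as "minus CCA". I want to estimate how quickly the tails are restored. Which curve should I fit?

Best answer: Check your labels before fitting, because they are probably swapped. In this system, CCA-less tRNA-Thr runs above intact tRNA despite being three nucleotides shorter, so your columns would make repair look like tail loss. Close bands must be identified by their 3′ ends. Deacylate an aliquot and ligate an adapter using a splint that requires complete CCA. Only the intact band should shift, and I expect it to be the lower one. Once sequencing and the time course agree, plot trimmed/(trimmed + intact) against time and find when it has fallen halfway to the fed level.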